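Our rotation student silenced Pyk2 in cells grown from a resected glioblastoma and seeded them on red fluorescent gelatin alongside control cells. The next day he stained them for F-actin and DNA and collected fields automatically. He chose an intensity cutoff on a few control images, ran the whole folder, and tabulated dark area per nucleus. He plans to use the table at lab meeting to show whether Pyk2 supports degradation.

The table is premature, because he never looked at the knockdown gelatin. Silencing Pyk2 can make these cells peel back a coating that controls leave in place, and counting the bare glass could erase or invert an inhibition. He should review all raw fields blind alongside actin, marking crisp gaps next to bright folds. After excluding both from background and mask, he can rerun one cutoff and count nuclei in the same regions, listing torn area and omitted cells separately. These signs are only suggestive, so doubtful gaps warrant a metalloprotease inhibitor control, in which tears should remain.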